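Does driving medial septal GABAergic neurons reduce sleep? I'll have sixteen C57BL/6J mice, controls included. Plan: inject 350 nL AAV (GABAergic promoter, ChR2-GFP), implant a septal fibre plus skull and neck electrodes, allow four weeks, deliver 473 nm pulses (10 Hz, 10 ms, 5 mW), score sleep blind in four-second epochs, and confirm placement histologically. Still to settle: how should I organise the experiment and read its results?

Sleep varies between mice and with time of day, so each animal needs its own time-matched baseline. Could the light itself wake them? At a 10% duty cycle, 5 mW averages only 0.5 mW, which should warm tissue by a few tenths of a degree at most, as a rough estimate. Covering the ferrule blocks visible flashes, and identically illuminated GFP controls share whatever remains, so light would not explain a difference between groups.

Randomise eight mice to ChR2-GFP and eight to GFP alone. Habituate them to the tether, then record stimulation and no-light sessions in counterbalanced order, a couple of days apart, during the same light-phase hours. Fix histological exclusion criteria beforehand. Make total sleep time the primary outcome, with NREM, REM, bout length and waking latency secondary, and treat each mouse as one replicate.

Compare the light-induced change between groups. If sleep falls more in ChR2 mice, driving these neurons is sufficient to reduce sleep. Similar changes mean no detectable effect of this stimulation pattern.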